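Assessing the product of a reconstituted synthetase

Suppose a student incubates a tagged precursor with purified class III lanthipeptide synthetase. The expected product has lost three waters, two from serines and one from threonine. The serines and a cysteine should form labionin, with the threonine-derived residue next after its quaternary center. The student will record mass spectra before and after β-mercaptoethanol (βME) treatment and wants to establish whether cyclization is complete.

Test for free cysteine and identify the ring before interpreting any βME adduct. Although addition is often taken to reveal leftover dehydroalanine (Dha), dehydrobutyrine (Dhb) at this position also reacts in at least one labionin scaffold. There, expect about a third to react in one hour and most in five, while the linear form stays unreacted.

Begin with iodoacetamide on its own aliquot, where +57.02 Da signals free cysteine. Next, look for suppressed MS/MS fragmentation within the rings. Then hydrolyze the peptide, derivatize it and use LC-MS to distinguish labionin from lanthionine plus Dha, an alternative of identical mass.

For the addition itself, combine 10 µM peptide with 10 mM βME in 20 mM Tris-HCl, pH 8.0, at 37 °C, and measure +78.01 Da at one and five hours. Alongside it, treat an analogue with alanines in place of the ring-forming serines and cysteine, having verified threonine dehydration. This analogue lacks Dha, so its failure to react cannot identify the reactive residue in the product. Avoid removing the threonine as a control, since alanine or serine there produces lanthionine in the known scaffold.

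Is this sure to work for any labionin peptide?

The reactivity pattern is not guaranteed. Its reach beyond the known scaffold is open, and so is its cause. The ring may distort Dhb, or the linear peptide may conceal it by folding or aggregating. The structural tests depend on neither explanation, which is why each new peptide should receive them.

A negative βME result also needs care. Dhb may be unreactive, or consumed in a crosslink, for example to histidine, that leaves the mass unchanged. NMR detects free Dhb, and hydrolysis with LC-MS detects the crosslink.

The student should accept cyclization when free cysteine is absent and the ring proves to be labionin, even if most of the peptide adds βME.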